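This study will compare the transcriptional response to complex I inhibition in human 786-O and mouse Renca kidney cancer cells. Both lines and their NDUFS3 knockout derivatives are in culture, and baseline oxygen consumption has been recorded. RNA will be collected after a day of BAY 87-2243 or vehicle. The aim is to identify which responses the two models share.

Doses will be fixed separately, because a shared concentration could underdose Renca and mimic a biological difference. A gap of around twentyfold is plausible but poorly established.

We will titrate both lines, taking Renca to at least 20 µM. After subtracting rotenone/antimycin-resistant oxygen consumption, we will express FCCP-stimulated rates as fractions of vehicle. Each line will receive the minimum concentration yielding approximately zero.

However high, that concentration will be accepted as specific if it spares the corresponding knockout's growth over 72 hours with pyruvate and uridine. Otherwise, we will evaluate EVP 4593 before sequencing.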